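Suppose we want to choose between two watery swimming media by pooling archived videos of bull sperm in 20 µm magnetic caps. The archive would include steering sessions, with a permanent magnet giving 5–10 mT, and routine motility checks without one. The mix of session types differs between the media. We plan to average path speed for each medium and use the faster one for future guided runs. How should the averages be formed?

Start from path speed, v = f × d, where f is beat frequency and d is distance per beat. The steering field raises d about 1.6-fold, while any change in f is too small to notice.

Let a medium's field-free speed be u, and let a fraction p of its tracks come from steering sessions. Where that gain applies, the pooled mean is approximately

(1 − p)u + 1.6pu = u(1 + 0.6p).

The ratio between media A and B is therefore multiplied by (1 + 0.6pA)/(1 + 0.6pB). Two equally good media could appear to differ by as much as 1.6-fold through magnet use alone.

It follows that tracks must be sorted by field before averaging. Label them from the session records, set aside those of unknown status, and smooth all positions over about 0.1 seconds. Compare media within each field condition, matching bull and chamber.

Dividing steered speeds by 1.6 is a poor substitute, since the factor need not be the same for every fluid or donor. Choose the medium from the field-on comparison, and record fresh samples at 5 mT if either lacks those videos.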